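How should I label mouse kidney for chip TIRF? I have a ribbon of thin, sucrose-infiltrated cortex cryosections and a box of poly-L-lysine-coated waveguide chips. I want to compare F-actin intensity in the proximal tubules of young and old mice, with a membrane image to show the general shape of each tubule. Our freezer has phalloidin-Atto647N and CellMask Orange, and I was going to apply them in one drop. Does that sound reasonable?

Give each stain its own chip, using neighboring sections from your ribbon. Together, phalloidin and CellMask leave dense bright spots of actin label on the waveguide, where excitation is strongest, and these can inflate your intensities. Phalloidin alone does not do this. Switching to Atto565 won't help, since the pairing is responsible.

Use phalloidin at about 1:100 and CellMask at 1:2,000, each in PBS for 15 minutes at room temperature, then wash separately, twice for 5 minutes. The evidence is only qualitative, so check by imaging a spare co-stained section and your phalloidin-only section at identical settings.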